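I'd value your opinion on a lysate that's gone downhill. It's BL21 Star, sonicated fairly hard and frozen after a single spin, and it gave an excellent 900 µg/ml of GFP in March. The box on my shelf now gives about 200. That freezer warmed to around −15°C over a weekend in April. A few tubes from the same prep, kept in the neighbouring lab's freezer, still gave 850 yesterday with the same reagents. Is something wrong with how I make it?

No, your method is fine. The same prep still gives 850 µg/ml from next door with the same reagents, which points squarely at storage, almost certainly that April weekend. At −15°C, extract retains concentrated pockets of liquid where the translation machinery deteriorates, even though the tubes look frozen.

The lost activity won't come back, so keep your box for rough checks and use the neighbours' tubes for anything that matters. Check other sensitive reagents that shared the warm spell, too.

Make the next batch exactly as before, flash freeze single-use aliquots, and split them between two −80°C freezers. Confirm that yours now holds temperature, ideally with a logger and alarm, and save a few good March tubes as your benchmark.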